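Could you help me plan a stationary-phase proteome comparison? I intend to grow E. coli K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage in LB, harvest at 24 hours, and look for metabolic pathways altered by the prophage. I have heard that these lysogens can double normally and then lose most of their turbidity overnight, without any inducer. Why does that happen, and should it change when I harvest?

The likeliest explanation is that the prophage induces and lyses its host. The drop itself is established: in plain LB, some K-12 lysogens of this phage or its near relatives decline early in stationary phase to around 10–30% of the parent's 24-hour OD. Phage copies per chromosome can rise thousands-fold overnight, although that evidence may not extend to every such lysogen.

Your 24-hour harvest could therefore compare an intact parent population with the remains of a collapsed one. Loading equal protein would not correct that, and matching doubling times would give you no warning.

First, run a pilot at the appropriate containment, using the flasks and LB intended for proteomics. Follow three cultures of each strain for 24 hours, reading often around the end of exponential growth. Keep aliquots of the exponential starters, the final cultures and any candidate harvest points. What matters most is whether the lysogen drops clearly from its maximum while the parent holds.

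Next, boil 50 μL of each aliquot for 10 minutes and amplify stx2a and gapA by qPCR. Subtract the gapA Ct from the stx2a Ct, then subtract the starter's difference from the later sample's to get ΔΔCt. Read 2^(−ΔΔCt) as an approximate fold change in the copy ratio.

Then put the two measurements together. A drop with a rise in the thousands is a crash, probably from phage lysis. A drop with little rise calls for plating and microscopy to look for aggregates or death by another route. A low, stable plateau with an unchanged ratio makes metabolism worth pursuing. Repeat the pilot if you change medium, since poor yields in minimal media probably reflect a distinct cost of carriage.

If your lysogen holds its OD as well as the parent, keep the 24-hour harvest. If it crashes, harvest both strains at entry to stationary phase, ahead of the decline.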